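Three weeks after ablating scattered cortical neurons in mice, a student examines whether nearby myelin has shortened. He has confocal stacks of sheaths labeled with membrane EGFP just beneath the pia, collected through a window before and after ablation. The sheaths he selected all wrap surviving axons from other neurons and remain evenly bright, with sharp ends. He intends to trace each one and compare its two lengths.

**1. When can confocal tracing exaggerate myelin loss?**

It probably does so after a sheath's own axon dies, when bright remnants may stay attached through membrane too dim for confocal. That situation calls for two-photon imaging.

**2. Does that concern apply to his sheaths?**

No, it does not. Their axons survived and their fluorescence is uniform. Confocal measures healthy superficial sheaths like these well.

**3. How should he proceed?**

He should align his existing stacks, trace end to end, and calculate 100 × final length / starting length. Decreases beyond tracing error indicate real shortening.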